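How much of a result is decided before the data arrive? I have two cases for you. People's memories of dot positions drift toward favored regions of an image. An analyst who specifies too few attracting points gets misplaced ones, since each must stand for several regions.

Cattle geneticists, meanwhile, may declare their DNA-based predictions free of residual noise. Noise gets in anyway, probably through faulty pedigrees and genotypes, and forcing it into the genetic term should weaken the estimated correlation with the trait. Both models must put their mistake somewhere, and it lands in what was being measured.

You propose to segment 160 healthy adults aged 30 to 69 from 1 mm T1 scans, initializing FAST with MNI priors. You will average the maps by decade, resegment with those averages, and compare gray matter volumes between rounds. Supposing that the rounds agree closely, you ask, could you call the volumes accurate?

Your second estimate descends from your first, so an early misjudgment can survive in both. Where those analysts chose a count or a noise level, you have chosen MNI priors, and your tissue boundaries are what can move. Admittedly, yours is only a starting choice, but in FAST it appears to leave too little gray matter. You could be certifying two underestimates because they agree.

MNI seeding biases FAST even at initialization, and decade averages inherit some of that bias. Please rebuild them from native-space segmentations made without priors, and apply them at both initialization and final classification (`-A`, `-a`, `-P`). To claim accuracy, compare held-out scans with manual labels, including prior-free and MNI-seeded baselines, and report Dice overlap and signed volume differences for gray and white matter separately.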